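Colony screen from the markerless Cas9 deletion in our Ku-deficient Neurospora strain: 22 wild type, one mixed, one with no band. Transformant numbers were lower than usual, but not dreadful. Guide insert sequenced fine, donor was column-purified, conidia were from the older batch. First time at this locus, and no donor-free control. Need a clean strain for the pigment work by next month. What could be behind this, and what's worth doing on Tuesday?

Most likely the guide cuts poorly, so colonies took up the selection plasmid without editing. Too little donor is next, while old conidia would mainly explain the lower numbers. The mixed colony is probably a heterokaryon and your quickest route. On Tuesday:

1. Retest it and the blank with both junction PCRs, an internal pair and a control locus. The blank may just be a failed prep.
2. Streak any positives on sorbose medium. Expect about three rounds of single colonies, or use microconidia, until the internal band disappears. Persistent wild type suggests essentiality.
3. Start fresh conidia for a repeat with two new guides, several micrograms of donor with 1 kb flanks, and a donor-free control.
4. Check the FGSC knockout collection, in case a hygromycin-marked strain would do.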